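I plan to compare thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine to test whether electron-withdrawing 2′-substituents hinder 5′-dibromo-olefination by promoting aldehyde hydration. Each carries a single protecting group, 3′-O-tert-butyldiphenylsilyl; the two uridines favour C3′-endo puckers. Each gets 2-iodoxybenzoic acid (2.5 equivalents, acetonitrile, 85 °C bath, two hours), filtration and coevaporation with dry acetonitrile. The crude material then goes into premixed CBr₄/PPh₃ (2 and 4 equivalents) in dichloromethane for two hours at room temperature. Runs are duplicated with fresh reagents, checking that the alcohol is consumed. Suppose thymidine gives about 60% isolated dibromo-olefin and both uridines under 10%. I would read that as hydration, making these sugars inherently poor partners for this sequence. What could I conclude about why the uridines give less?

For your reading to hold, each alcohol must give the aldehyde, the uridine aldehydes must be lost through hydration, and the 2′-substituent must be the difference that matters.

Your duplicates and fresh reagents make a bad batch unlikely, and alcohol consumption excludes a stalled oxidation. It does not show that aldehyde survives, though. Hot, excess IBX could carry it on to the acid, and an aldehyde with a β-silyloxy group can eliminate to the enal. Either loss could depend on the 2′-substituent or the accompanying pucker.

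Hydration is plausible, and coevaporation need not reverse it. But you never measure it, and your olefination mixture generates about two equivalents of Ph₃PBr₂, which scavenges water. A hydrate might therefore be returned to aldehyde or consumed in side reactions, and the yield cannot tell you which.

The weakest assumption is that thymidine stands in for the same nucleoside without a 2′-substituent. It carries thymine, whereas both poor performers carry uracil. With only the 3′-oxygen protected, the base is exposed to a hot oxidant, a basic ylide and brominating species. Uracil has a somewhat more acidic N3–H, an unsubstituted C5 and a 5,6-double bond more open to nucleophilic addition. I cannot say that these differences cause the loss, but a problem with the base would give exactly your pattern, and duplication would simply reproduce it.

You could therefore conclude that these two uridines perform poorly under this protocol, but not that hydration is responsible or that their sugars are inherently unsuitable. I would add 3′-O-TBDPS-2′-deoxyuridine, whose failure would implicate the base and whose success would implicate the 2′-substituent. I would also take a proton NMR spectrum of each crude oxidation product in dry solvent with an internal standard, to quantify aldehyde, hydrate and decomposition before assigning a mechanism.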